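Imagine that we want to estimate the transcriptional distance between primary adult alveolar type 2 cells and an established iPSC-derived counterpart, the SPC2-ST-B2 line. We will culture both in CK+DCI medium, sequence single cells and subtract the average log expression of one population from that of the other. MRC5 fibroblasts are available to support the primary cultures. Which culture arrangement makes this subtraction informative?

Each measured profile arises from a cell's starting state plus its response to culture. Thus, observed difference = starting difference + difference in responses. Shared feeders cancel only if both populations respond alike, and these do not. With MRC5 in CK+DCI, the iPSC-derived cells lose SFTPC and yield a KRT17-high subset within a week, whereas most primary cells still express SFTPC after three. Omitting feeders from the iPSC-derived cultures removes that distortion, although other culture effects remain. Therefore, plate primary cells with MRC5 21 days before capture, and plate the iPSC-derived cells alone seven days before it.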